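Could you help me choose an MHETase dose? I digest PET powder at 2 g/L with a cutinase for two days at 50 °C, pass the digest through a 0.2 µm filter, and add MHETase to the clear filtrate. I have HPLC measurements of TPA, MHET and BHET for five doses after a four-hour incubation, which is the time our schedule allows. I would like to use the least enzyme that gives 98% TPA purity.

A hasty answer would wrongly cap your dose for fear of slowing PET breakdown. That concern arises when free MHETase shares a vessel with a hydrolase still working on plastic. There it can interfere from the start, while removing inhibitory MHET pays off late, so conversion may fall with dose at 24 hours and show an optimum only around 48. Reports are mixed, and anyone combining the steps should check with a time course against hydrolase alone.

Your MHETase goes in after the plastic has been filtered out. There is no depolymerization left to slow, so an ordinary endpoint comparison is right.

1. Convert the peak areas to molar concentrations using standards for each compound.
2. Calculate purity at four hours as TPA/(TPA + MHET + BHET).
3. Check that the sum matches the untreated filtrate after allowing for dilution.
4. Take the lowest dose that reliably reaches 98%.

Confirm that dose in replicate on a fresh batch of filtrate, preferably one rich in MHET, and go ahead with it.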